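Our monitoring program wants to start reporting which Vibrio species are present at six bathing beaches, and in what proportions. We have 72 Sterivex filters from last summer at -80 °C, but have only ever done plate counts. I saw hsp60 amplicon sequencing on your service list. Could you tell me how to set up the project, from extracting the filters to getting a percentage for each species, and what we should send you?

I'd extract the filters with the Qiagen DNeasy PowerWater Sterivex kit and send us the DNA for sequencing with Vibrio-targeted hsp60 primers. Start with eight filters spanning your highest and lowest plate counts, to check that they amplify before you commit the rest. If you lack a molecular bench, ask us about extraction before shipping the capped filters on dry ice.

Keep filters frozen until you process them, mix beaches and dates across batches, and include an unused filter as a blank in each. Elute in 50 to 100 µL and quantify by Qubit. Aim to send 25 µL at 5 ng/µL or more, frozen, though weaker extracts often work, and keep the remainder. Include the blanks and a spreadsheet of sample ID, beach, date, volume filtered, any preservative, DNA concentration, temperature, salinity and plate count.

Request 2 × 300 bp Illumina sequencing at about 50,000 read pairs per sample, with even and uneven mock communities made from counted cells of your main species, and a few duplicate libraries. One PCR amplifies the gene and a second adds sample barcodes. If a pilot sample fails, a tenfold dilution usually relieves inhibition, while samples with little Vibrio need more template.

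For analysis, primers are trimmed, reads are denoised and merged in DADA2, and the sequences are matched to a curated Vibrio hsp60 database, discarding non-Vibrio reads. Each percentage is that species' reads divided by all Vibrio reads in the sample, times 100. Ask for raw counts too, keep unassigned Vibrio as its own category, and flag samples with fewer than a few thousand Vibrio reads.

Report the results as percentages of Vibrio sequences, since species amplify unequally. Flag V. vulnificus and V. cholerae as probable overestimates, possibly around twofold. Both carry hsp60 on each of their two chromosomes, and the primers may also favour them. The bias can vary with primers and strains, so check it in the mocks. The results won't match your plates exactly, because DNA also comes from dead and nonculturable cells. If the results will inform bathing advice, add qPCR or digital PCR for V. vulnificus, V. parahaemolyticus and V. cholerae, which gives copies per 100 mL and catches low levels that sequencing can miss.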